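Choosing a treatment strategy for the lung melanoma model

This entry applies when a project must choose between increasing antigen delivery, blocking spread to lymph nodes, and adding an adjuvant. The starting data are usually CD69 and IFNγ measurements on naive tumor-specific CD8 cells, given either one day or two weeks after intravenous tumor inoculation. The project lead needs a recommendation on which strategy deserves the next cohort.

Established lung nodules can activate naive CD8 cells without making many effectors, even while small, stable and absent from the node. Locate the failure before choosing a treatment.

1. Treat the day 1 group as a positive control, because its strong response probably depends on injection debris.
2. Add transfers around day 7, a noninvasive line and unchallenged recipients. These separate spread from time since inoculation, which the starting data confound.
3. Test nodes for a tumor transcript by calibrated quantitative PCR on transfer and harvest days, since invasion can begin between them.
4. Read CD69 at 24 hours, before it fades. In parallel mice, read division and IFNγ five days after transfer, with five hours of peptide restimulation, to assess function separately.
5. If clean nodes show activation and division but little IFNγ, give antigen delivery and invasion blockade lower priority. Antigen is already being seen, and failure precedes spread.
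6. Pilot any adjuvant first, because weak dendritic cell activation is unproven and suppressive factors remain possible. Findings vary between laboratories, so confirm the pattern with your antigen.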